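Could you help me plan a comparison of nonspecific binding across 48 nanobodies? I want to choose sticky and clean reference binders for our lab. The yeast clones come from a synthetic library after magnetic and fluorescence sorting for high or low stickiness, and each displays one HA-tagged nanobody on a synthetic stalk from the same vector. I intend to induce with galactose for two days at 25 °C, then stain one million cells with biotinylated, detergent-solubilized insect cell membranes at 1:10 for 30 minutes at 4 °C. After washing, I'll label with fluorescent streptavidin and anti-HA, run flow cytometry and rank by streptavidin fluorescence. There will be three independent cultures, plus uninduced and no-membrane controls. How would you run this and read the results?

The obvious reading is that clones with high streptavidin signal are sticky and those near the no-membrane control are clean. Your staining conditions suit that comparison. Keep the cells cold, use one batch of membrane reagent, and keep washes and cytometer settings the same throughout.

What could undo it is display level, since a cell carrying more nanobody can capture more reagent. To swap a sticky clone with a clean one, though, the display difference would have to rival the binding difference. With the same vector, stalk and induction, displaying clones will typically be within roughly a few fold of each other, whereas clones sorted to opposite extremes should span something like tenfold or more in binding. Display could shuffle close neighbours, but you are choosing from the ends. A clone that looks clean because it barely displays will be obvious in the anti-HA channel you already collect.

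Gate on single, HA-positive cells, using the uninduced samples to set the boundary. Take the median streptavidin signal, subtract the no-membrane value, and average across the three cultures. View the usual streptavidin against HA plot as you pick, and choose two or three consistently bright clones and two or three near background, all with good, similar HA staining.

The straightforward reading holds for your purpose: the top and bottom of that ranking will give you sound sticky and clean references.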